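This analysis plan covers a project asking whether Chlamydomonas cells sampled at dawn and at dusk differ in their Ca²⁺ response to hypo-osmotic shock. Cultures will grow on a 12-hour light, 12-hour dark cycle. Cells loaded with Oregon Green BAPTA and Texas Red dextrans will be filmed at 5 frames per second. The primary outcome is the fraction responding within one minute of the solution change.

These traces arise when a steep osmotic drop triggers brief Ca²⁺ elevations, each lifting the dye ratio by only several percent. Whether they occur depends strongly on strain. A modest majority of walled cells should fire, whereas wall-deficient cells can be silent despite reacting strongly to salt. Using the latter could therefore conceal any time-of-day difference.

The primary analysis will include only walled wild-type cells switched rapidly to deionized water with 50 µM CaCl₂. Gentler dilutions are unlikely to elicit spikes.

We will smooth each green/red ratio, R, with a Savitzky-Golay filter (window 5, order 2) and estimate its baseline, R₀, by asymmetric least squares. A responder must show R/R₀ > 1.03 in at least two adjacent frames. A 10% criterion would discard most real events. Unstimulated recordings from both sampling times will establish false-positive rates.

Because the wall effect has little evidence behind it and no established cause, any wall-deficient cultures will be reported separately, with same-day walled controls and a 120 mM NaCl dye check. Groups with no responders among n cells will receive an approximate 95% upper bound of 3/n.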